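On its third day, a sheet of blood-brain barrier cells derived from mouse stem cells has less than half its eventual electrical resistance. Many human equivalents have already peaked, so the batch looks spoiled. It simply needs a week, though nobody knows why. Expectations formed on fast material can condemn sound, slower material.

**Worked case**

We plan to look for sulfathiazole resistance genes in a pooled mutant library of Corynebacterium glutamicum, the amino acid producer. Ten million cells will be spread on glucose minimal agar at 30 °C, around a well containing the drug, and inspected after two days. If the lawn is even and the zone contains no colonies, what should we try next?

Before changing anything, ask whose growth justified the inspection date. Two days suits the lawn, much as it suits the human barrier cells. Mutants that only partly escape the drug may resemble the mouse cells, and be on their way. Rebuilding the library would then waste weeks and produce another blank.

Put the same plates back. In E. coli, colonies resistant to sulfonamides can take about a week to emerge, whereas other drug classes can be read at 48 hours. Whether Corynebacterium shares that delay needs testing. Prepare parent-only plates from the outset, protect all plates from drying, and count for at least seven days. A real but delayed response should appear as a growing excess of colonies on the library plates. Pick when that excess stabilises.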